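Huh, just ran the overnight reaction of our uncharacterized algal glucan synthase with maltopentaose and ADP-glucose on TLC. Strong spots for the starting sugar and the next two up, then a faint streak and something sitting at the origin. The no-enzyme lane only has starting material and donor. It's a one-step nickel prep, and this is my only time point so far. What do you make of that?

It looks like you have an active glucan synthase. The next two spots up should be DP6 and DP7, as expected from adding one glucose at a time. If there's nothing smaller than maltopentaose, that also argues against much amylase or disproportionating activity in the prep.

My best guess for the streak and origin spot is longer glucan, since ordinary silica TLC stops resolving somewhere around DP10 to DP15. Long chains alongside plenty of unused acceptor would be interesting, because equal extension of every chain gives one tight cluster. The enzyme might prefer longer acceptors or hold on to some for many additions, but one overnight point can't establish either. The origin spot could also be protein or E. coli glycogen from the nickel prep, which your no-enzyme lane doesn't control for. Carried-over glycogen could even be acting as a second primer.

Today, spot the enzyme alone at its reaction concentration. Also boil some leftover reaction, digest half with amyloglucosidase at about pH 4.5, and run both halves beside a ladder and a digest-enzyme blank. If the streak and origin collapse to glucose and are absent from your enzyme prep, you've made longer alpha-glucan. A drop of iodine in another aliquot is a useful extra: blue indicates long linear chains and reddish brown suggests shorter or branched ones, although no colour doesn't exclude modest lengths.

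Next, run a time course at 0, 10 and 30 minutes, 2 and 6 hours, and overnight, keeping your present concentrations and heat-stopping each sample. Include overnight controls without donor and without maltopentaose. Products without donor point to a glucan transferase such as host amylomaltase, while polymer building up without acceptor suggests carried-over primer or, less likely, self-priming. In either case, add an ion exchange or size exclusion step and compare with an empty-vector prep.

If those controls are clean, put the same samples on HPAEC-PAD or fluorescent-label electrophoresis to see when the tail appears and at what length it starts. A granule-bound starch synthase can pile up DP7 and extend longer chains faster, possibly processively. Yours may differ, but if the tail starts near DP8, compare initial rates and early products from equimolar maltooctaose and maltopentaose before assigning a mechanism, since a short acceptor alone can hide processivity.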